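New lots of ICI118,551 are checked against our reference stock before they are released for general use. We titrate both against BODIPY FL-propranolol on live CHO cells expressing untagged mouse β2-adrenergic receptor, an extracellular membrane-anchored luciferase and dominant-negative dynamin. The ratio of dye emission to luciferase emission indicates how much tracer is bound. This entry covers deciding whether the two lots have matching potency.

A quick room-temperature comparison could fail a good lot, because low ICI118,551 concentrations can raise bystander BRET and distort the fitted potency.

1. Incubate both series for 2 hours on ice, which restores normal competition. Blocking dynamin cannot prevent receptors from reaching the surface, the suspected but unproven cause.
2. Read promptly after adding substrate, to limit warming.
3. Initially, run a room-temperature duplicate, since the evidence covers only one receptor and competitor pair and our cells may differ.
4. Compare IC50s only from steadily falling curves. Forcing the top to 100% merely hides a hump.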